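A measurement that cannot tell inside from alongside will report both as inside.

Microbiologists meet this when they culture mashed lymph nodes to count bacteria that have entered the immune tissue. Bacteria stuck in the outer capsule and attached vessels form colonies too, so entry is exaggerated.

Cytometrists meet it when they make cells permeable and stain for a secreted protein. The antibody also finds protein captured on the surface, and cells that only collect it appear to manufacture it.

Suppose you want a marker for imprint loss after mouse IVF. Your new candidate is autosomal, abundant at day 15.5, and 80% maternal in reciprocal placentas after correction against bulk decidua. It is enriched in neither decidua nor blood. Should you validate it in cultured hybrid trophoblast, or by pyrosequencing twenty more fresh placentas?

The evidence again merges a compartment with its surroundings.

| Case | Target | Counted with it |
|---|---|---|
| Node | Bacteria in immune tissue | Bacteria in the capsule |
| Stained cell | Internal protein | Captured protein |
| Placenta | Trophoblast RNA | RNA of adhering maternal cells |

The extra RNA always pushes the ratio toward the mother. More placentas would repeat that error, and a later change in adhering tissue could be misread as imprint loss.

Passing the decidual correction gives little reassurance. Maternal cells touching invasive trophoblast are probably too diluted in the reference for their particular genes to be subtracted properly, even when the genome-wide ratio is right. Choose the cultured trophoblast, using both cross directions and confirming fetal genotype. Sections, which locate the node's bacteria, aren't enough here, because both sides may express the gene. Adopt the marker only if the fetal cells themselves favor the maternal allele.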